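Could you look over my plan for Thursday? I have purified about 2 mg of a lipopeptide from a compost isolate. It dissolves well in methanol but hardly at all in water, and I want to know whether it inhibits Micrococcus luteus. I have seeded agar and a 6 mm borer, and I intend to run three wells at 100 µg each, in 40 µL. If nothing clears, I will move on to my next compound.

Hydrophobic peptides can inhibit at a modest dose yet leave no zone at tenfold more, so three blanks at 100 µg would settle nothing. Load 0.05, 0.5, 5, 50 and 100 µg instead, each in 40 µL, with a methanol control. Refine in twofold steps around the best dose to find where inhibition starts and whether it stops. Recheck heavy blanks beside an active dilution of that stock. Evidence for this behavior is thin, but the three lower doses let you check yours for under 6 µg per series.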